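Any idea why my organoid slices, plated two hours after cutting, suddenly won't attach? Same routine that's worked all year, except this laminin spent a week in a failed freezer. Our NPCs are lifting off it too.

It's almost certainly the laminin. A week thawed at an uncontrolled temperature can leave it aggregated or degraded, and the NPCs lifting off the same stock makes your slicing an unlikely culprit.

1. Replace it with a vial that was stored elsewhere. Thaw it slowly at 4°C, avoid vortexing, and coat at your usual concentration, typically 10 to 20 µg/mL for two hours at 37°C or overnight at 4°C. Don't let the surface dry, and discard anything coated with the suspect stock.
2. Confirm by plating NPCs on old and new laminin side by side. You should see a difference by the next day, without spending any organoids.
3. If both fail, check what else was in that freezer, especially poly-ornithine, B27 and growth factors, then remake the undercoat and medium.

If you can't get laminin quickly, Matrigel or Geltrex at about 1:50 to 1:100 for an hour at 37°C is a good stand-in, provided your experiment tolerates a less defined matrix.

The unattached slices may be salvageable if they still look compact with smooth edges. Move them to fresh coating today if you can, using a wide-bore tip, and let them settle in a minimal volume for an hour or two before topping up. Slices from older organoids can stop sticking after days of floating, so if these fail again, cut fresh ones before doubting the new coating. Replate the NPCs soon too, before you lose more of them.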